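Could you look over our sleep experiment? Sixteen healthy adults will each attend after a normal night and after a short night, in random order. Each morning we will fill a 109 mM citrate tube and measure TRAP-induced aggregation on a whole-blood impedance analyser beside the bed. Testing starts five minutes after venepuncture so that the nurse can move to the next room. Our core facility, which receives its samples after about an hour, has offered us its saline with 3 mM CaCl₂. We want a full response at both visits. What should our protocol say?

The facility's recipe suits its hour-old samples, but yours call for calcium-free saline. Five minutes after collection, citrated blood diluted with calcium gives only about 70% of its rested TRAP response, whereas blood in plain saline needs no rest. Adding calcium would therefore probably shrink your signal.

I would plan it this way.

1. Fix the interval at five minutes for both visits and log it. With calcium, a late run could look like an effect of sleep.
2. Warm 300 µL of 154 mM NaCl, add 300 µL of blood, and hold at 37 °C for three minutes.
3. Add 20 µL of 1 mM TRAP-6 and take the six-minute area under the curve.
4. Before enrolment, test both diluents side by side in several volunteers at five and 30 minutes. Estimate the mean paired difference, with a confidence interval, at each time. The apparent advantage of saline rests on little evidence, and nobody knows exactly when it ends.

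If staffing later permits a 30–120 minute rest at every visit, use the facility's diluent throughout instead.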